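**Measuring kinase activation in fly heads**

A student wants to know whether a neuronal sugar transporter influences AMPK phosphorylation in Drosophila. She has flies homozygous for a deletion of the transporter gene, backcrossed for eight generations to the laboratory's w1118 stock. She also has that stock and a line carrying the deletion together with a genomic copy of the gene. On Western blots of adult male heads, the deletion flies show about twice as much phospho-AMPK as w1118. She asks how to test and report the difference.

The right comparison is between the deletion and its matched background, with the genomic copy serving as a rescue.

A doubling of head phospho-AMPK would need more caution if the gene had been silenced by neuronal RNAi. Driving a hairpin in neurons can raise this signal roughly two- to threefold even when the hairpin has no fly target, so such knockdowns must be judged against driven non-targeting hairpins. These flies, however, lack the gene because it has been deleted. None expresses a hairpin, and a hairpin control would match nothing in the experiment. The standard procedure applies.

1. Rear the three genotypes together on one batch of food at similar density, using several independent vials for each.
2. Collect males of the same age at the same time of day. Freeze them promptly, since AMPK responds to energy stress, and lyse the heads with phosphatase inhibitors.
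3. Put every genotype on each gel. Measure phospho-AMPK, total AMPK and a loading control within the linear range of detection.
4. Divide phospho-AMPK by total AMPK for each sample. Also compare total AMPK with the loading control to see whether the amount of kinase has changed.
5. Calculate the effect as the normalized deletion signal divided by the normalized w1118 signal. Test that contrast, treating independently reared pools as replicates and accounting for gel, and report its confidence interval.
6. Compare the rescued line directly with the deletion line.

If the increase holds across replicates and the genomic copy returns the signal toward the w1118 level, the student can conclude that losing the transporter raises AMPK phosphorylation in the head. If rescue fails, she should check that the transgene is expressed and consider a linked variant that survived backcrossing.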